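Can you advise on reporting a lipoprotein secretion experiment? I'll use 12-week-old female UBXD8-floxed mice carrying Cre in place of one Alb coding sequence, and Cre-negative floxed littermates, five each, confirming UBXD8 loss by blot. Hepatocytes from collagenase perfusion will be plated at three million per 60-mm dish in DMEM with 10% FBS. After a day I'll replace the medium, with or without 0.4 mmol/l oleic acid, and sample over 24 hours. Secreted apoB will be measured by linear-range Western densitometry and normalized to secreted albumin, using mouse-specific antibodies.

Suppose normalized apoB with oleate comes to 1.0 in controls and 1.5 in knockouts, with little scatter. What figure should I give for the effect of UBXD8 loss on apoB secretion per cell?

The ratio suggests a 50% increase, but that carries over to apoB per cell only if both groups secrete the same amount of albumin per cell. I might wonder whether UBXD8 loss alters albumin output, though there is a more direct difficulty in the mice themselves. Your Cre replaces one Alb coding sequence, so the knockouts have one working albumin gene and their littermates have two.

How much could that matter? The true apoB fold change is 1.5 multiplied by the knockouts' relative albumin output. If one allele gives roughly half the output, apoB is 0.75 of control, a 25% decrease. At two-thirds output, apoB is unchanged. Only full compensation would leave a 50% increase, and you can't assume that. Tight scatter doesn't help, since every knockout shares the same bias, and the UBXD8 blot says nothing about the denominator.

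I would normalize apoB in a fixed fraction of the medium to DNA or cell protein from the same dish, and express albumin that way too. Cre-positive mice without floxed alleles would be the better controls, because they match both Alb dosage and Cre expression.

You can't give a per-cell figure from these data. Report only a 1.5-fold higher apoB-to-albumin ratio, confounded by Alb copy number, until you have renormalized. Actual apoB secretion could well be unchanged or lower.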